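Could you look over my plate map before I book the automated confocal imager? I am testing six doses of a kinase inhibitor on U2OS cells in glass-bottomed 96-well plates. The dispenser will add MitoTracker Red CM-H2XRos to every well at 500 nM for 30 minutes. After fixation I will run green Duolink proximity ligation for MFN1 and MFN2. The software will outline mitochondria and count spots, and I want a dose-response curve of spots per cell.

Reprogram the dispenser to skip half the wells at each dose, along with their negative controls. Preloading this dye can lower proximity ligation counts, and because uptake depends on membrane potential, an uneven loss across doses could bend your curve. Build the curve from the dye-free wells alone, dividing spots by nuclei. Process the stained wells alongside them, and use those to confirm mitochondrial location and measure mitochondrial content. The size of the loss is not established. You can check it on this plate by comparing identically imaged stained and unstained wells at every dose.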